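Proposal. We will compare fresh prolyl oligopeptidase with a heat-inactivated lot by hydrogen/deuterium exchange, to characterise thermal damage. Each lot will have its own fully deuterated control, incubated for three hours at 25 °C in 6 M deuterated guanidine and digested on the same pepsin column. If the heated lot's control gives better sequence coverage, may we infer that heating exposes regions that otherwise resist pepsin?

Reviewer's comment. The samples enter a lengthy incubation with different capacities to react. Whenever that happens, unequal losses along the way can pass for differences in the starting material. Cell lines can even swap ranks for the activity of their secreted myeloperoxidase, because peroxide inactivates different fractions of it before harvest.

Here only the fresh lot carries working protease, which probably feeds on molecules that unfold first. Its control may therefore lack peptides containing proline and alanine. Coverage would favour the heated lot, and you would credit pepsin accessibility for a difference that arose before pepsin was involved.

The inference is unsafe because active prolyl oligopeptidase can cut its own chain in 6 M guanidine, even though its normal substrates are short. The extent is unmeasured, so prepare the fresh control both with and without an active-site inhibitor. Preincubate before denaturation, provisionally with a 13-fold excess for 30 minutes, and demonstrate loss of activity. The untreated tube is needed for the catalytic peptide, which a covalent adduct can conceal. If inhibition closes the coverage gap, attribute the gap to self-cleavage and use the rescued peptides for back-exchange correction.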